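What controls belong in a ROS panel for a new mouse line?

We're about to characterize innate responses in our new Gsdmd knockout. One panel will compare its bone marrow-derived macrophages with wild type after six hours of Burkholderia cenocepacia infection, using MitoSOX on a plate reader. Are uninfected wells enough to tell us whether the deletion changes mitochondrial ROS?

You also need a glycine arm and a lysis measurement. This infection ruptures more wild-type cells than knockouts, and the two can give matching MitoSOX values. Once glycine curbs that extra lysis, wild type reads higher. Your present layout could lead you to dismiss a phenotype too early.

Set up eight groups, crossing genotype, infection and 5 mM glycine. Start glycine one hour before adding ten bacteria per cell, and keep it present throughout.

At six hours, take supernatants for lactate dehydrogenase (LDH). Calculate percent release as 100 × (sample − uninfected)/(fully lysed − uninfected), and make sure the genotypes agree under glycine. Load 2 µM MitoSOX in imaging solution for 30 minutes at 37°C in 5% CO₂, wash with PBS, and read in imaging solution at 510/580 nm. Normalize to untreated cells and use two-way ANOVA with Holm's adjustment.

Glycine might itself contribute to the gap by letting damaged cells make ROS for longer. Put both arms in your panel, and state which one shows the genotype difference.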